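A measurement that responds to several things will overstate any one of them that is given credit for the whole.

Magnetic resonance scans of germ-free mice are an example. These animals have an enlarged gut pouch, the caecum, whose contents are variably scored as fat. A lean mouse can therefore scan like a fatter one, and dissected fat depots give the sounder comparison.

Likewise, the enzyme Sirt4 is often assayed by the nicotinamide released from its cofactor as it strips acyl groups from peptides. One such peptide also provokes cofactor breakdown without being converted. A peptide-free blank misses this, so the product must be measured directly.

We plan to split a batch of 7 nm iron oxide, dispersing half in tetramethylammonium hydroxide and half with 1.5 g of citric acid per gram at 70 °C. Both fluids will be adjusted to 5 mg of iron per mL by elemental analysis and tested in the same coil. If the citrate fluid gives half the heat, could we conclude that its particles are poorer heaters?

Elemental analysis reports iron in every form, so treating it as particle mass counts any other form as particles. Warm citric acid creates such forms by etching, often leaving about half the iron as complexes and ultrasmall fragments that produce negligible heat. They swell the reading as gut contents and wasted cofactor do. Equally good particles could thus give half the heat, and the coating would be wrongly blamed. Compare the fluids per gram of magnetic oxide:

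1. Freeze a known volume of each final fluid at 250 K and record its moment up to 5 T.
2. Subtract the diamagnetic background and extrapolate the high-field line to zero field, giving m₀.
3. Calculate c = m₀/(σ × aliquot volume), using a specific magnetization σ of about 50 A·m²/kg if microscopy still shows 7–8 nm cores.
4. Check 0.70c against total iron. They should agree in the citrate-free fluid.
5. Compare heating power divided by (c × heated volume).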